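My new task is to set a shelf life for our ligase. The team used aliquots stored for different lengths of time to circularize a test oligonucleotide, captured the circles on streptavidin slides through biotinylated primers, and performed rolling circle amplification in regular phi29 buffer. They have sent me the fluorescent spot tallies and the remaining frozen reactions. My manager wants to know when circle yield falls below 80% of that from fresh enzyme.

Products grown on streptavidin glass in regular buffer are faint and straggly, with several peaks, so one circle may score zero, one or more. I cannot base an expiry date on that. I will recapture the frozen circles and amplify with 15% PEG 4000 (15 µl of 50% stock per 50 µl), giving roughly one bright, round spot apiece, far more than compaction oligonucleotides would. That level is established on only one surface, so I will first check count and appearance at 0, 10, 15 and 20%. Then I can find where stored-to-fresh counts cross 0.8.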